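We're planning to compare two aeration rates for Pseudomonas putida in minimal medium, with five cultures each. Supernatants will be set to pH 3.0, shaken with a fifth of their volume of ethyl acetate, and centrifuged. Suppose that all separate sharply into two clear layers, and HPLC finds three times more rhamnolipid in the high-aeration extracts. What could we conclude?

Best answer: Whenever one fraction represents a whole sample, unequal losses to the other fractions can imitate a real difference. For rhamnolipids, that takes a substantial interphase, which probably traps product even when the water is almost fully depleted. Too much or too little acid encourages one.

You, though, will be at pH 3.0 in minimal medium, where this organism's supernatant gives little interphase, and your sharp boundaries would leave no such layer to explain a threefold gap. You are also measuring the organic phase itself. Multiply each concentration by its extract volume, compare the groups as usual, and conclude that higher aeration gave more rhamnolipid.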